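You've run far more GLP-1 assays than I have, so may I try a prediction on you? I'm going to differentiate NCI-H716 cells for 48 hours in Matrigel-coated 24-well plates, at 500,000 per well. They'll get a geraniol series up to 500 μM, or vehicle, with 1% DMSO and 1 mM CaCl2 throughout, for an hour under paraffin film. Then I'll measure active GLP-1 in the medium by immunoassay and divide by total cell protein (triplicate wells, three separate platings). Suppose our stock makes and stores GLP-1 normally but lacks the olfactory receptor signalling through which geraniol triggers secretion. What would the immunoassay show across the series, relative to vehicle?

With the receptor route removed, we still have cells full of GLP-1 that release it at a basal rate. To bend the curve, something else has to vary with geraniol dose, so let's go round the well.

DMSO at 1% may nudge basal release, and calcium supports it, but both are matched throughout. Matrigel and plastic may bind some peptide, and Matrigel adds to the protein denominator, again about equally everywhere. Any DPP-4 activity should remove a similar fraction of active GLP-1 from each well. The paraffin film limits evaporation, but it can absorb geraniol and may let vapour pass between wells. That would blur a real dose response, but it cannot create one in unresponsive cells. An hour under film is also unlikely to cause a dose-dependent change in oxygen or pH.

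The more serious candidate is geraniol itself. It is a lipophilic alcohol that enters membranes and can affect ion channels. Since cells store much more GLP-1 than they release in an hour, leakage from even a few percent could look like secretion, and detachment would raise the ratio further by lowering recovered protein. However, 500 μM is only about 77 mg/L, below its water solubility, and rapid membrane disruption is more a concern at millimolar levels. A small effect at the top dose is possible, but a substantial graded rise within an hour is unlikely. Geraniol carried into the immunoassay is also unlikely to disturb antibody binding at these concentrations.

We should therefore expect an essentially flat series, with measurable basal GLP-1 in every well and each dose at roughly 100% of vehicle. If only the highest dose rises, we should check LDH release and raw protein values before calling it secretion. A receptor-independent stimulus such as PMA should still give a clear increase.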